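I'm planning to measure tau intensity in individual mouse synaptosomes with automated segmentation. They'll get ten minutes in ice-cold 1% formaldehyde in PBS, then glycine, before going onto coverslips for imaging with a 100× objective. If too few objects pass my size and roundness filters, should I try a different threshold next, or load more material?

Your filters assume that objects keep their original outlines through processing, but preservatives can move material while immobilising it. X-ray analysts meet this when resin processing shrinks muscle's filament lattice and its peaks leave their search windows. Your terminals could likewise outgrow your filter by sticking together, leaving an unrepresentative remainder.

I'd change the fixative first. Formaldehyde clumps synaptosomes in suspension even with your precautions, probably because glycine can't stop it completely. Try 2–2.5 mM EGS, an amine crosslinker, for ten minutes, then 50 mM glycine for half an hour at 4°C. Let the negatively charged particles bind polylysine glass for an hour, unspun. Cut down pelleting and waiting, which aggregate even unfixed material, and check premixed, separately dyed aliquots for double positives before assigning tau to single terminals.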